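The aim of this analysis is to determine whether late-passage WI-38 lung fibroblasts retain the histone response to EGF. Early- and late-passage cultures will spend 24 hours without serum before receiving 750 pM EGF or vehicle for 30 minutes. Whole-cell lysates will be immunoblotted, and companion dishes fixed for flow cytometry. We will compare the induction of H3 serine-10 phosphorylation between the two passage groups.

Primary outcome. We will quantify H3K9me2S10ph with a combined-epitope antibody, running conventional H3S10ph and total H3 in parallel. The EGF-induced rise is expected on tails dimethylated at lysine 9. Many conventional antibodies are blind to those tails and could make both groups look unresponsive.

Acceptance criteria. Antibodies will be screened against unmodified, K9me2, S10ph and K9me2S10ph peptide spots at 0.5 and 1 µg. The primary probe must detect only the last. Membranes will be blocked in BSA and read within each antibody's linear range. Flow profiles must agree between conditions, since extra mitoses would mimic induction.

Calculation. Every band will be normalized to actin and expressed relative to the mean normalized vehicle value for its passage group. Each mark gets its own analysis, with replication set by pilot variance.

Verification. Findings elsewhere are mixed, so we will first establish which mark rises in our early-passage cells, and whether MSK inhibition (5 µM SB747651A, two hours beforehand) abolishes that rise.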